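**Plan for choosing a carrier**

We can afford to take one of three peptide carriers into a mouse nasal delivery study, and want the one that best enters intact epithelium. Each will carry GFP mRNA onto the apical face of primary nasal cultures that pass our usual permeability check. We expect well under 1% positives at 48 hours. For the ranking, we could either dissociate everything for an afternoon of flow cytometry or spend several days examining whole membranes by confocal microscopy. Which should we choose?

**Review**

Choose the whole membranes. With so few positives, a carrier that mainly labels cells resting on the epithelium could win by flow cytometry and send the wrong candidate into mice. Positives are known to occur on top of well-sealed tonsil cultures after apical exposure to B cells carrying Epstein-Barr virus. Whether your carriers behave similarly needs checking in your own cultures.

Stain nuclei and ZO-1, and record stacks that begin at the membrane and finish above every cell. Have the scorer trace the epithelium without seeing GFP. Then view each positive in both XZ and YZ. Count it as integrated when it joins its neighbors' junctional belt, and as overlying when it lies above that belt with epithelium underneath. Simply scoring the top layer would confuse the two. For each carrier, express integrated positives as a percentage of all integrated cells, and give overlying and unclear cells their own columns.

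Discarding the overlying column could also pick the wrong winner. Airway cultures expel cells infected with rhinovirus or measles virus. If a carrier provoked similar shedding, its successful deliveries would end up outside the sheet.

Add untreated inserts and earlier harvests, perhaps at 8 and 24 hours, and search apical washes for green cells. As many overlying cells on untreated inserts as on treated ones would fit a population that was already there, although a little expulsion could go unnoticed. Signal confined to the top from the beginning argues for an artifact, provided cells are not leaving before they turn green. Signal that starts in the sheet and later appears above it or in washes argues for entry and subsequent loss.

Rank the carriers on integrated positives, and then credit overlying or shed positives where these checks support entry. Advance the carrier with the strongest entry into the sheet on that basis.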